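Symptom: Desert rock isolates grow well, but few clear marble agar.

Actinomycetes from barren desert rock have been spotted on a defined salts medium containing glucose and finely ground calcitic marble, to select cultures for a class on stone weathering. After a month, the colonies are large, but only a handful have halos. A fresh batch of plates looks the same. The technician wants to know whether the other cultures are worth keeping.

Possible cause: The glucose may be preventing dissolution. In cave Streptomyces, it can mask a majority of dissolvers on minimal medium despite encouraging halos on dilute nutrient agar. Whether desert isolates behave alike is uncertain. Repeating the recipe cannot tell you, and large colonies do not exclude it.

Remedy: Remove the sugar before increasing it or discarding cultures. Mix 2 g of the ground marble, 10 g agar, 0.5 g each of L-asparagine and K₂HPO₄, 0.2 g MgSO₄·7H₂O and 0.01 g FeSO₄·7H₂O per litre. Make matching plates with 5 g/l glucose, which some cultures may require. Spot each culture on both and hold at 28°C for four weeks with uninoculated controls, noting growth and clearing independently.

Interpretation: If more cultures clear only without glucose than only with it, the sugar was lowering your count. Keep those positive on either plate, and regard their number as a minimum. Record the others as showing no detectable dissolution on these two media. Halos alone do not demonstrate weathering outdoors.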